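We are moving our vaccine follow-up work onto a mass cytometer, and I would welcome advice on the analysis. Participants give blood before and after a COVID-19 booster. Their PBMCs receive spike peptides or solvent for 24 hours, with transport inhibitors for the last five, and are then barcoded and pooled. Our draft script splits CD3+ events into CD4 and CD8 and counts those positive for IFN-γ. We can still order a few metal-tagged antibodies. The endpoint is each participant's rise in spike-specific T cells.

Order antibodies to TCRγδ, Vα7.2 and CD161, and use them ahead of the CD4/CD8 split. During 24 hours of culture, IFN-γ from peptide-specific cells activates MAIT, γδ and NK cells, and together these can account for most IFN-γ+ events. This happens in the well, so it carries over to any instrument.

Solvent subtraction leaves the excess in place because it arises only after a peptide response. Pairing visits will not cancel it either, since a stronger response after boosting may recruit more bystanders. A CD69 requirement also fails, because they acquire that marker too.

I would proceed as follows.

1. Shorten the culture to about eight hours if staffing allows, using one duration for all visits. At that point the producers are essentially conventional T cells. If you stay at 24 hours, the exclusions are essential.
2. After removing beads and debarcoding, select live, single CD3+ cells. This disposes of NK cells.
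3. Remove TCRγδ+ events.
4. Remove MAIT cells, defined by Vα7.2 together with high CD161. You need both, because each also occurs on some conventional cells. Removing the rarer Vα24-Jα18+ invariant NKT cells is optional.
5. Split the remainder into CD4 and CD8, and divide each IFN-γ+ count by its own conventional parent count. Expect CD8 to change most, as most MAIT cells carry it.
6. Subtract the solvent value from identical gates, then calculate the change between visits.

To validate the script, assign all IFN-γ+ events to lineages and run each participant with and without exclusions. Check that stimulation does not shrink the MAIT population, which could mean that cells are escaping through marker loss.

The onset between eight and 24 hours is poorly defined, so pilot both durations in several people. If uncertainty persists, add blocking anti-CD119 at 10 μg/ml before the peptides, with an isotype control alongside. Blocking this IFN-γ receptor chain should reduce bystander staining and spare conventional responses.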